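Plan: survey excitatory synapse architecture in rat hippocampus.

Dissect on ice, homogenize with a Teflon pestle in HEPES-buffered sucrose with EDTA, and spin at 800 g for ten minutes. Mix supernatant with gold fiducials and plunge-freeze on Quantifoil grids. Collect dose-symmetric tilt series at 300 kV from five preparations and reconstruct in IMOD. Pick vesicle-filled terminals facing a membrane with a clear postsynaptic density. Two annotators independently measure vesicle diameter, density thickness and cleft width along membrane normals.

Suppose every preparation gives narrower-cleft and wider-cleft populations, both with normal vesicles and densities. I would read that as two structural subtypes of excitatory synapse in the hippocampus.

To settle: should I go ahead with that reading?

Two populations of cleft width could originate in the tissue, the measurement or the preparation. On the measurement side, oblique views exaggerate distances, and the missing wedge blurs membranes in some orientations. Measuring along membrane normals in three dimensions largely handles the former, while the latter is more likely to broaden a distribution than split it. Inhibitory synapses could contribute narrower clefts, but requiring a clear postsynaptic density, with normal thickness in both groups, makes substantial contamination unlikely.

On the preparation side, the untested assumption is that every selected synapse has survived isolation in the same state. A crude 800 g supernatant contains terminals attached to sealed postsynaptic compartments as well as terminals carrying only a torn, open patch of membrane. Each shows vesicles facing a density, so the plan pools them. Five preparations would reproduce this mixture, and two annotators would measure it faithfully.

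Logic identifies the mixture but cannot say whether the two forms differ in cleft width. Experimental measurements suggest that they do: with an open patch, the cleft can be wider by nearly a third, while sealed terminals remain close to intact synapses. Normal vesicles and densities give no warning. The mechanism is unknown, and the limited evidence concerns terminals frozen directly from sucrose buffer with EDTA, as these will be.

The subtype reading should therefore wait. Each postsynaptic membrane should first be followed through its volume and labelled sealed, open or uncertain, with widths reported separately for each class and preparation. Wide open terminals and narrow sealed ones would point to an isolation artifact, and subtypes would remain a candidate only if the sealed class itself contains two populations.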